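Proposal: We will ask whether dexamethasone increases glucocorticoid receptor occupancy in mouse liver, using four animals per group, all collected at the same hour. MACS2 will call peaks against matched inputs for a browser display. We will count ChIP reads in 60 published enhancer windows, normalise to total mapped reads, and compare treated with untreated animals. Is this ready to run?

Review: The daily corticosterone rhythm would ordinarily worry me, but a common collection time deals with it.

I also paused over the use of one library to set the baseline for another. If that baseline falls too low, chance bumps become discoveries. This probably explains why supplying input to MACS2 can add many weak peaks. Were you counting peaks or listing target genes, I would ask for calls with and without input at a fixed fragment length, and an inspection of the extras.

Your answer, though, never passes through the peak list. The windows are chosen in advance, the counts come from ChIP alignments, and the denominator is total mapped reads. Even thousands of spurious calls in the display would change none of those quantities. The plan is ready, so call peaks against input as usual and compare the 60 windows as proposed.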